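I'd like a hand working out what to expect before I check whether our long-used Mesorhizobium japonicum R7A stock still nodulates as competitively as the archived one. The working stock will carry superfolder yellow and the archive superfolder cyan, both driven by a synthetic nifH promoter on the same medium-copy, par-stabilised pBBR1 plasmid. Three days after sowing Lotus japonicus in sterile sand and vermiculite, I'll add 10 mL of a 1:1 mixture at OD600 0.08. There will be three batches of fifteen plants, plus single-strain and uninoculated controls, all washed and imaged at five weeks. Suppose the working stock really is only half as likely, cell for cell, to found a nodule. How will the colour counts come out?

Expect about one yellow nodule for every two cyan, or roughly 33% and 67% of the single-colour nodules. Individual plants will scatter widely, but batch totals should come closer. Score any mixed nodules separately.

Equal inocula with a twofold difference in founding success give that ratio directly. Unequal label burden could skew it only if it affected growth or infection before the nodules were founded. Your two proteins are nearly identical and share the same plasmid, and the nifH promoter is largely silent until the bacteria are inside the low-oxygen nodule, when occupancy is already decided. The shortage of yellow will therefore reflect the working stock's poorer competitiveness.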